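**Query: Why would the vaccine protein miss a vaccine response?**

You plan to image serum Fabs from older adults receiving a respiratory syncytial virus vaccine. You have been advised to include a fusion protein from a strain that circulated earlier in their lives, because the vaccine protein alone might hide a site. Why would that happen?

The cause is unsettled. After human H2 influenza vaccination, Fabs can appear at a new site on H1 hemagglutinin yet escape detection on H2, although the evidence covers only one epitope in one individual. Recalled antibodies might bind the vaccine protein weakly and, as monovalent Fabs, fall off during purification. Alternatively, they might sit near the detection limit, where sampling or competition determines visibility. A second antigen helps either way. For your virus, treat a miss as possible. Map pre- and post-vaccination sera separately on both fusion proteins, and record sites absent from the vaccine protein as undetected.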